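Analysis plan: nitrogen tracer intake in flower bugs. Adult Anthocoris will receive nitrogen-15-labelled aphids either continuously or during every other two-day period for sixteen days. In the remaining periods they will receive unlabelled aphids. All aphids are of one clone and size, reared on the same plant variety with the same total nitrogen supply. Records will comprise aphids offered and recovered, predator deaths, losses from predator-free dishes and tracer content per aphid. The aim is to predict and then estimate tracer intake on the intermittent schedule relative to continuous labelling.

A hasty estimate would count every missing aphid as eaten and treat dead predators as though they were still feeding. Both errors are handled below. The ordinary prediction, that half the time on labelled prey gives half the intake, is appropriate for this design.

That prediction fails when the intervening food is much richer than the test prey. Predators can then largely wait out short periods of poor food, eating far less than animals confined to it. Here, labelled and unlabelled aphids are nutritionally the same food. Neither group gains a better meal between labelled periods, so no additional reduction in appetite will be assumed.

1. Assign predators randomly to schedules, and start half the intermittent group on labelled aphids and half on unlabelled aphids. Offer the same surplus in every dish.

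2. At each change, calculate removal as aphids offered minus aphids recovered alive, excluding newborn nymphs. Correct for the background losses in predator-free dishes.

3. Report deaths by group, and calculate feeding rates from periods that the predator survived in full.

4. Calculate B, the mean corrected consumption per two-day period under continuous labelling. Predicted totals are 8B labelled aphids for that group and 4B for the intermittent group.

5. Multiply each predator's mean corrected consumption per labelled period by its scheduled number of labelled periods and by the excess nitrogen-15 per aphid. Because the bugs leave remains, this is an upper estimate of ingestion. The ratio between groups remains valid if prey are emptied equally completely.

6. Divide the intermittent group's mean by the continuous group's mean. Obtain a 95% confidence interval by resampling whole predators, since successive periods from one animal are not independent.

7. Report the ratio and its interval against the expected value of 0.5. Use that same expected value beforehand when choosing an enrichment high enough for detection.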